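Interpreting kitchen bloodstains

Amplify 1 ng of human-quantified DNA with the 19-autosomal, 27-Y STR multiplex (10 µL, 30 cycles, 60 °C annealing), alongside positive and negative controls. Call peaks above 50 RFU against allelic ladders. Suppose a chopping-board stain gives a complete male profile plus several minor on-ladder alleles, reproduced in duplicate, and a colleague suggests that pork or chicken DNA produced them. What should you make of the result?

An STR peak appears when two primers bind closely matching sequences, facing each other a short distance apart, and copy the DNA between them. The primers in this multiplex target human flanking sequences. Other primates may share enough of these to amplify, but pigs and chickens are far more distant, and annealing at 60 °C discourages mismatched binding. To be called as an allele, a product must also carry the right dye and fall within about half a base of a ladder allele.

The stain is best read as a mixture of a major male contributor and a small amount of DNA from at least one other person.

The colleague's idea is reasonable to raise, because a chopping board could carry abundant meat DNA that human-specific quantification would miss, and a large multiplex offers many chances for mispriming. However, animal cross-products, when they occur, tend to be isolated peaks at fixed sizes, often off-ladder. For meat to explain this result, several accidental products would each have to land in a human allele bin. That is very unlikely, whereas a second person's DNA on a shared kitchen surface is entirely ordinary. Duplication shows that the peaks are reproducible, but it is their number and fit to the ladder that identify them as human.

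Apply the usual stutter and pull-up filters, confirm that the negative control is clean, and interpret the remaining peaks under the laboratory's mixture procedure, allowing for dropout of minor alleles. Additional Y alleles at several normally single-copy loci would indicate a second male. Minor autosomal alleles without extra Y peaks would fit a woman, a paternal relative or a male present at too low a level. Compare the profile with references from household members and handlers. The minor DNA need not come from blood, and it may have been on the board before the stain.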